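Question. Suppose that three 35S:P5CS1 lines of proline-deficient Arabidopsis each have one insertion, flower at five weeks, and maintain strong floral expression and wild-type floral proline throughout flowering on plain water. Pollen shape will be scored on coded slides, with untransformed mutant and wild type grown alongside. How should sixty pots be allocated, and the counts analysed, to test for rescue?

Model answer. Judging shape invites observer bias, but the coded slides deal with that.

More important is that the test relies on a transgene working late in life, since a source that has dwindled cannot reveal what it might have rescued. In many such lines, 35S-driven P5CS fades around flowering, and twice-weekly 100 mM NaCl is used to recover floral proline. These lines, however, keep both expression and proline high in the flowers for the whole scoring period. Salt would have nothing to restore, so no pots are needed for salted groups.

Allocate twelve plants to each of the five genotypes, randomise their positions, and water normally. Count a few hundred grains per plant, and compare each line's aberrant fraction with the mutant's, treating the plant as the replicate.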